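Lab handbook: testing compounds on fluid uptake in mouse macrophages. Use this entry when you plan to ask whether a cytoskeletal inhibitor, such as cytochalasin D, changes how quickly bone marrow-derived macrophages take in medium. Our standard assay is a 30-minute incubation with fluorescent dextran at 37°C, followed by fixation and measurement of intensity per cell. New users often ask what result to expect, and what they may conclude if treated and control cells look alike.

Similar brightness at 30 minutes does not establish normal entry. In rapidly recycling Drosophila S2R+ cells, Latrunculin A slows exit as well as entry, and long pulses can hide the entry defect. With our cells and drugs this is a risk to check, and its size and timing cannot be assumed.

1. Run a pulse of about 1 minute beside the standard one, because it leaves less time for tracer to escape.
2. Pretreat drug and vehicle dishes identically, so that handling doesn't create a difference.
3. Use a pH-insensitive dextran, since acid quenching can resemble loss.
4. Subtract an on-ice background, because surface binding matters most when the signal is faint.
5. Calculate treated over control at both times. A change in this ratio shows that pulse length affects your answer.
6. If the ratios agree, keep the standard assay for that compound. If a deficit appears only late, investigate retention or delayed action before blaming entry. If an early deficit fades, report entry from the short pulse, and chase preloaded cells for increasing times to test for slowed efflux.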